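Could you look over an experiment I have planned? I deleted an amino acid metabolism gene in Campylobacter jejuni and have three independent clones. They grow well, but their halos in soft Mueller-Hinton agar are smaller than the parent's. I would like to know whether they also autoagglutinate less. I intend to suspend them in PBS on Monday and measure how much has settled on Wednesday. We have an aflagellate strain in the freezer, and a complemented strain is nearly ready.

Change the suspension medium, and take your main reading on Tuesday. Your clones still swim, so any flagellar defect is probably partial. Such mutants can settle just like their parent in PBS or plain Mueller-Hinton (MH) broth, yet lag behind it at 24 hours in MH broth with 0.002% Tween-20. By Wednesday they may have caught up even there.

1. Harvest the parent, all three clones and the aflagellate strain from overnight MH agar plates into MH broth. Using every clone guards against phase variation.
2. Prepare three glass tubes per strain, each containing 5 mL at an OD600 of 1.0 in MH broth with 0.002% Tween-20. That takes 10 µL of 1% stock per tube. For this first run, prepare matching sets in PBS and plain broth.
3. Remove the top 1 mL immediately and read its OD600 against the matching medium.
4. Stand the remaining 4 mL in air at room temperature, undisturbed.
5. Gently sample the top 1 mL at 24 hours and again at 48 hours.
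6. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

The parent should settle and the aflagellate strain should remain cloudy, with a partial defect falling between them. If parent and clones have all cleared by Tuesday, add earlier readings from separate tubes. Then fix your conditions, repeat with fresh cultures and report all three media.

The evidence for this recipe is narrow, which is why the pilot matters. A match with the parent in one medium does not establish normal flagella, however well the controls separate. Test your complemented strain, count flagella by electron microscopy and confirm the swimming defect in 0.4% MH agar.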